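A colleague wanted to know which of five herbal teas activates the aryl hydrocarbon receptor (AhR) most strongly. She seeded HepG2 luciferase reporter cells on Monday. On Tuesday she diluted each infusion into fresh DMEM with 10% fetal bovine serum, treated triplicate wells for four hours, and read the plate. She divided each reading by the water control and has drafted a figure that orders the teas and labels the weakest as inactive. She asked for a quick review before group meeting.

The exposure needs repeating before any tea is called inactive. Fresh DMEM activates AhR by itself, even after dark storage, and can give a couple of hundred times the signal of phosphate-buffered saline (PBS). Fetal bovine serum removes anywhere from a third to nearly all of that, unpredictably. Her denominator may therefore be both inflated and unstable.

She should grow the cells as before, aspirate the medium and rinse gently. Each well then gets 100 µL of warm calcium- and magnesium-free PBS containing tea, starting at 10% and diluting if it is toxic or saturating. Teas, matched water controls and a known agonist all need triplicates with and without the antagonist CH-223191 at 10 µM, with DMSO equal throughout. After four hours at 37°C, she should check attachment and viability, lyse, and divide by the mean PBS vehicle signal.

The leading teas should also be compared in pure adult human serum, because changing the fluid can reverse their order. The evidence on background size is limited, so vehicle wells in all three fluids, run on several days, are worth adding.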